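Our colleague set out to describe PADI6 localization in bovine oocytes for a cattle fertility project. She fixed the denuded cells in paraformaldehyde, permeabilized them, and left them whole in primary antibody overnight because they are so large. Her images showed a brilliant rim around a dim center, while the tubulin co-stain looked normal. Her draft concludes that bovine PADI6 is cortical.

The conclusion is premature, because the schedule could have made the rim. In paraformaldehyde-fixed mouse oocytes, lattice proteins can form false rings during a night in antibody or plain buffer, while tubulin looks largely normal. She should stain freshly fixed cells without delay, using one hour of primary at room temperature. Cattle may differ, and even reports on mice conflict, so she should give sibling cells the same stain after an overnight wait. A rim that strengthens with waiting is artifactual, and any rim in prompt samples needs confirmation in sections.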